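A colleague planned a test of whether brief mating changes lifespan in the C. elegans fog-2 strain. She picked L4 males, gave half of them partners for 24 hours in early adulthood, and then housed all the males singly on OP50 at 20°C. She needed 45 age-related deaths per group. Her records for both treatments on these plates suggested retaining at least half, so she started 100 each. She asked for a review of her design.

Lifespan data like these come from checking each worm until it dies or is lost, so the starting number must cover whatever removes that kind of animal early. In fog-2 females, those losses can be unexpectedly heavy. Over half the virgins may rupture through the vulva, and about half of briefly mated females may die when progeny hatch inside them. A study of females should therefore plan on only 40–45% dying of old age.

She is scoring males, however. They have no vulva and carry no embryos, so neither event can occur, and no further allowance for them is needed. Solitary males do tend to crawl off the agar, but her own records for these treatments already include that loss.

Her calculation stands: 45 / 0.50 = 90, and 100 gives some margin. She should continue, censor missing or desiccated males at the last day they were seen alive, and compare the survival curves as usual. Since exclusion rates are not consistent across labs, she should tabulate losses by group and cause to confirm her estimate.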